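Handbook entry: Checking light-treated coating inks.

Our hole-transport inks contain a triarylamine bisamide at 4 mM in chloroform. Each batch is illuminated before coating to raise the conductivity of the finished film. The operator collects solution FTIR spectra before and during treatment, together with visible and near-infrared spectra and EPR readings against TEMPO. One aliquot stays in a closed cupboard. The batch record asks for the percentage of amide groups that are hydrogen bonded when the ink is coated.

1. Enter the treated ink's bonding as "at most Y%". Illumination makes radical cations, which apparently associate with neutral molecules and deplete their free N–H band too. A few percent of radicals may add tens of points to apparent bonding, so deducting the radical percentage does not repair it.

2. Obtain Y from 100[1 − A/(cℓε)], using the integrated band near 3433 cm⁻¹, total concentration, path length and integrated absorptivity of dissociated neutral molecules. The value just before treatment is an ordinary estimate, because that ink is unoxidised.

3. Compare the normalised time courses of free N–H loss, 1566 cm⁻¹, 820 nm and EPR. If they match, oxidation may explain the loss. The broad 3200 cm⁻¹ band also belongs to oxidised species.

4. Record light-driven assembly only if 3290 and 1655 cm⁻¹ grow beyond the cupboard aliquot and prompt scattering agrees. Match that aliquot's age and temperature, because inks can assemble unlit.

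5. Repeat the kinetic comparison for each new compound, since these assignments rest on very few molecules.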